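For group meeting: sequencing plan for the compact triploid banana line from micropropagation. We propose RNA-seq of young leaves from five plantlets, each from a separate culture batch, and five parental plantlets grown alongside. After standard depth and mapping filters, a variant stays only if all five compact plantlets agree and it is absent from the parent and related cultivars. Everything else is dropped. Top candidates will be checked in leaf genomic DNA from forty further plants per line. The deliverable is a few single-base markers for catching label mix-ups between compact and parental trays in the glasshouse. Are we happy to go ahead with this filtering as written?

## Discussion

The filter should be judged against its purpose, which is to find a few markers that distinguish two clonal lines. They need not cause compactness, and the list need not be complete, so discarding some real variants costs little.

In a triploid, a new mutation will usually occupy one of three copies. Its expected read fraction is about a third, and unequal allele expression or modest coverage could hide it in one plantlet. Requiring agreement among all five will lose some such sites, but the survivors should be enriched for well-expressed, readily scored differences. Micropropagated plants can also be chimeric, with mutations varying among tissues or batches. That would make strict agreement risky in a search for every candidate causal mutation. For identifying trays, a variant missing from some batches is a poor marker, so removing it is appropriate, and sampling five separate batches tests exactly that.

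False differences could come from RNA editing, mismapping among duplicated genes, or an allele that is present but silent in the parent. Checking genomic DNA from forty further plants per line addresses these directly and shows whether the assay separates the lines. It also uses leaves, matching the discovery tissue and the natural choice for routine testing. If all forty compact plants carry a marker, its absence from more than about 7% of comparable plants is unlikely, and using several markers gives further protection against individual assay failures.

The remaining possibility is a small or empty list, since closely related clones may differ at few expressed sites. That would be an obvious shortfall rather than a misleading result, and loosening the filter would mostly admit less dependable candidates. The design suits the deliverable, and markers that pass validation are very likely to serve. Go ahead with the filtering as written.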